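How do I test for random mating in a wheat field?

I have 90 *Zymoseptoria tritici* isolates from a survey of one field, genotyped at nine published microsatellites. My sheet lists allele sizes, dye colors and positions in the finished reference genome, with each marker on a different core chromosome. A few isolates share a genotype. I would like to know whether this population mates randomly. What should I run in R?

**Best answer:** The usual approach treats each marker as an independent locus and tests the standardized index of association, r̄d. Its weakness is that physically linked markers can inflate the index even under random mating. That concern arises with panels designed without a genome. In *Lecanosticta acicola*, for example, MD11 is inside MD1 and MD6 overlaps MD10, so ten markers represent at most eight independent loci, and one of each pair should go before clone correction.

Your markers are on nine different chromosomes, so they are physically unlinked. Keep all nine and proceed normally.

1. Import the table into poppr as haploid data, and check for missing calls and scoring errors.
2. Identify multilocus genotypes with `mlg`. Use `genotype_curve` to see whether the count levels off as loci are added, which indicates adequate resolution.
3. Make a second dataset containing one isolate per genotype, using `clonecorrect(x, strata = NA)` for your single field.
4. Run `ia` with `sample = 999` on both datasets. It calculates r̄d = Σcov(j,k) / Σ√(var(j) × var(k)) over all locus pairs, from the distances between isolates at each locus. Shuffling loci separately supplies the null distribution, which is appropriate for your markers.
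5. Report the sample size, r̄d and p-value for each dataset, with the clone-corrected test as your main result.

A corrected value near zero that is not significant is consistent with random mating, although it does not prove it. Significance in the full data alone suggests that repeated clones account for the association, though the smaller corrected sample also has less power.

If the corrected test is significant, the explanation could be limited recombination, mixed lineages or recent admixture. Test within lineages if you find any and have enough isolates. Nine markers can miss admixture, so check any claim about ancestry with genome-wide SNPs.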